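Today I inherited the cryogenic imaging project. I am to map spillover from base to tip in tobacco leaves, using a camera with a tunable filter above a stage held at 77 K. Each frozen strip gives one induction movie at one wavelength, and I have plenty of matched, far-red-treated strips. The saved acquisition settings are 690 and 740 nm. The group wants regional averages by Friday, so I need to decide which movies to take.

PSII emission in frozen leaves stretches smoothly past the PSI band, making Fv/Fm lowest, and PSI purest, near 750 nm. Keeping 740 or jumping to 780 would paint extra false spillover onto my map.

I'll therefore image 690 and 730–780 nm first, extract regional R = Fv/Fm and sensitivity-corrected Fm spectra, and choose the wavelength minimising R. To estimate PSII's residual share, γ = (a + bλ)/Fm(λ), I'll fit the far-red points with R = RI + γ(R690 − RI), leaving a, b and RI free. Each region then gets S = (R/R690 − γ)/(1 − γ), provided its fit captures the dip.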